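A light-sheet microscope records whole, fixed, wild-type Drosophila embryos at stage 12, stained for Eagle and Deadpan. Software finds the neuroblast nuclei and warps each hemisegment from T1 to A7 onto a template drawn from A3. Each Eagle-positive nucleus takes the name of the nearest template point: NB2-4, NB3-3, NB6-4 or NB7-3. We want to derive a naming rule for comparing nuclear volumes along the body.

Nearest-point matching would report another cell's volume as thoracic NB3-3 and discard or misname the real one. The reason lies in how the array forms.

Delamination leaves four Eagle-positive precursors in an abdominal hemisegment, counting the NB6-4 glioblast. The thorax also produces a fifth, provisionally NB3-4, at row three, column three, with NB3-3 one place further out. Four template points therefore cannot name five nuclei, and even perfect registration puts NB3-4 on the NB3-3 point.

The rule must consequently use something that differs between these neighbours. Eagle, Engrailed and Runt do not separate them, but Msh does. Add Msh and Engrailed channels, and assign names by elimination.

1. Remove Engrailed-positive NB6-4 and NB7-3, leaving three thoracic or two abdominal nuclei.
2. Name the Msh-negative nucleus NB3-3.
3. Name the Msh-positive nucleus anterolateral to it NB2-4.
4. In the thorax, name the Msh-positive nucleus immediately medial to it NB3-4.

Six thoracic hemisegments should thus yield 6 × 5 = 30 nuclei. How often all are detectable is not established, so calibrate the software against hand-scored stacks.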